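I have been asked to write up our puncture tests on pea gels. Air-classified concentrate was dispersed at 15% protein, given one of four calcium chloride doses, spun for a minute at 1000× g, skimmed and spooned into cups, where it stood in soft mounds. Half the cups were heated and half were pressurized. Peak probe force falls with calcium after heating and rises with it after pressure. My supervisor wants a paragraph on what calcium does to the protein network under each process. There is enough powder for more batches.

Those soft mounds mean the mixture was probably a weak gel before processing. A storage modulus, G′, of only 10–100 Pa can hold bubbles through a short spin. Heat merges them into voids while pressure shrinks them, and a puncture probe, like a compression plate, breaks a gel at its flaws. Close replicates would not reassure me, because this bias repeats.

I need the following before I write about networks.

1. I will test each unset suspension in the rheometer. If tan δ, the loss modulus divided by G′, is below one, it may retain air.
2. I will find the set gels' linear range with a strain sweep on a roughened plate, then compare G′ at 1 rad/s. Voids generally disturb this less than fracture.
3. I will compress matching cores twice for hardness and cohesiveness, the second force area divided by the first.
4. I will cut and photograph every treatment. Electron micrographs would show too little area.
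5. I will read these together, which is the decisive step. Falling hardness and cohesiveness with steady G′ and growing voids point to defects. Falling hardness and G′ without voids make a weaker network plausible. If both rise, reinforcement is supported, though calcium bridging remains an inference.
6. If voids differ, I will degas first, remix gently after spinning, and then ease in the calcium. This control is unvalidated, so I must check whether voids decrease and firmness returns.

Calcium chloride also lowers pH, so I will measure that and include a pH-matched control. I will weigh the liquid expelled during setting too, especially under pressure. Losing a mass fraction s raises protein concentration from c to at most c/(1 − s), which could add firmness.

Even if I find holes, my paragraph must say that their link to softness is visual and that coarse aggregation may contribute.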